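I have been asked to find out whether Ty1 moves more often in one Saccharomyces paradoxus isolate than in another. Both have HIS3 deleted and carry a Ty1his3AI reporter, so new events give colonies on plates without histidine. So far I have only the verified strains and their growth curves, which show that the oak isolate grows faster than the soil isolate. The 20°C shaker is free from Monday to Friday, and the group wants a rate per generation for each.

Leaving everything until Friday would be convenient, but that treats the His+ fraction as a running total. It can fall, even though insertions are inherited. Early stationary cultures can give apparent rates roughly sixfold below mid-exponential ones, and my isolates need not be biased equally.

So each needs its own harvest time. I will prepare cells at 30°C, start independent cultures at 5,000 cells/mL at 20°C, and stop at a measured 10⁷ cells/mL, provided both curves are still exponential there. Using viable densities, g = log2(final/initial) gives about eleven doublings, and I can expect each harvest at lag + g × doubling time.

I will plate straight onto histidine-free and rich media. Regrowing the faster isolate at 30°C while the other catches up would lower its frequency with each doubling. Dilution-corrected His+ counts divided by viable counts give frequencies, and I will label the fluctuation estimates as apparent rates, stating phase and doublings.

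The bias may differ in size in these isolates, so I will repeat the comparison at a second density.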